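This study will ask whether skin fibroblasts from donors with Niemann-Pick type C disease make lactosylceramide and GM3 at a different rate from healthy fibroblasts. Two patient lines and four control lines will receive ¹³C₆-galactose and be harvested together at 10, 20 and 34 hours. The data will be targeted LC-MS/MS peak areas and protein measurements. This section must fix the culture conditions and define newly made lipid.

We will count M+6 plus M+12 as the labeled pool of each lipid, after giving 2.5 mM tracer in standard DMEM with 25 mM glucose. The singly charged precursors will be set 6.02 and 12.04 above the unlabeled m/z. Doubly labeled molecules predominate in fibroblasts even at this glucose level, and M+6 by itself would leave out upwards of two thirds of the pool. Glucose will not be lowered to enrich the tracer, because that may weaken labeling. Patients and controls will be compared on the summed signal at each harvest.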